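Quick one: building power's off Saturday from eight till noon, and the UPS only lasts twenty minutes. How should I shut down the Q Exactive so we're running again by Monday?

Do a full shutdown on Friday evening and restart on Saturday afternoon, so there's time to bake out.

Stop the LC flow, set the instrument to Off in Tune and let the source cool. Put the electronics switch in Service Mode, turn off the main power, then shut down the PC, LC and UPS. Leave the nitrogen on if you can.

Once power is stable, check the nitrogen and start the UPS, PC and main power. Confirm the forepump is running, then return the electronics to Operating Mode, following your manual's timings. With the turbos up to speed, start a 12-hour bakeout and allow several hours for cooling.

On Monday, check the vacuum against Friday's readings, calibrate and run a QC. If nobody can restart it over the weekend, expect Tuesday instead.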